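Until you have waited long enough, slow and unable look exactly alike. Take the flash of oxidants that stimulated white blood cells produce. In several mammals it reportedly peaks within a quarter of an hour, but in horse blood, for reasons unknown, it takes nearly an hour. Borrow the short recording window and you call the horse a poor responder. Any borrowed deadline can do that.

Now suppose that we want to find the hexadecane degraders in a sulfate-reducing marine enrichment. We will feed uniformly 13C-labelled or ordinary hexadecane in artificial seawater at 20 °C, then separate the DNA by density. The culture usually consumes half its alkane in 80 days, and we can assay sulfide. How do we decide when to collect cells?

Those 80 days were learned on one substrate, and if the other is used more slowly, we will stop too soon. The labelled bottles would be our horses, and their scanty heavy DNA would hide real degraders.

Why suspect it? Because methanogenic cultures can degrade fully labelled hexadecane many weeks late, even though the ordinary isotope effect is tiny. We don't know the cause, or whether sulfate reducers behave similarly.

So check. Follow sulfide in both treatments, subtracting substrate-free controls, and leave room for 160 days. If the curves coincide, harvest together. If they separate, take each treatment when it reaches half conversion, confirm that by residual alkane, and compare bottles that have done equal work.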